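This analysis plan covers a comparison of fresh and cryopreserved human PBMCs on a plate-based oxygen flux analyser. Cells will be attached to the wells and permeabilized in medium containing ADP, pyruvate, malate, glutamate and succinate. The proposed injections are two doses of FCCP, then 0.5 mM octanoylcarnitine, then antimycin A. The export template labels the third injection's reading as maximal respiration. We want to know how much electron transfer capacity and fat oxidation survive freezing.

An unedited export could understate capacity and distort the apparent effect of freezing. Octanoylcarnitine at this concentration can reduce oxygen consumption in uncoupled, permeabilized PBMCs, and delivering it from a plate port gives no reason to expect otherwise.

We will therefore divide each sample between two sets of wells. Capacity wells will contain the planned medium and receive no octanoylcarnitine. Their endpoint is the highest stable FCCP rate minus the antimycin rate, with FCCP optimized separately for fresh and thawed cells.

Fat oxidation wells will start with ADP and 0.1 mM malate as the sole substrate, without FCCP. They will receive octanoylcarnitine and then cytochrome c. Their endpoint is the increase over the starting rate. For each endpoint, retention is the donor's thawed value divided by the fresh value, per cell.

The inhibition has no established magnitude, so a preliminary plate will test octanoylcarnitine against vehicle after FCCP. We will compare 1 − (rate after/rate before) between treatments, using adjacent measurement cycles with antimycin-resistant consumption removed.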